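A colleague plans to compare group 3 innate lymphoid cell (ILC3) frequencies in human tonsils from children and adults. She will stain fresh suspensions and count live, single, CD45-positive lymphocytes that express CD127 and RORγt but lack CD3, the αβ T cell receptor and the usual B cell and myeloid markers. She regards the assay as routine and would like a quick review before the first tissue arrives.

The gate may admit T cells. In Rorc fate-mapping mice, CD5-positive T cells survive CD3 and TCRβ exclusion and can make up around half or more of an apparent ILC population. She should look for a similar leak in tonsil, but CD5 alone is not sufficient grounds for discarding a human cell.

She should add CD5 in a separate channel, set its boundary with a fluorescence-minus-one control and the tonsil's own T cells, and measure the positive fraction, f, within each donor's ILC3 gate. Any appreciable positive population then needs identifying, for example by intracellular CD3 staining together with a test for rearranged T cell receptor genes in sorted cells.

If CD5-positive events are negligible, her original gate can stand. If they prove to be T cells, she should exclude them, multiplying each apparent frequency by (1 − f). If they have ILC features and no evidence of T cell identity, she should keep them and list them as a subset. If they are a mixture, she should remove only the confirmed T cells before comparing ages.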